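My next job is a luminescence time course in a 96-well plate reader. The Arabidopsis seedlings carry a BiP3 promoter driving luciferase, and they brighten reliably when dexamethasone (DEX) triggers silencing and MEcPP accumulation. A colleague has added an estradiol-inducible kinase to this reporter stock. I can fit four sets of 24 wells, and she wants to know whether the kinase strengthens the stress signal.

Overlapping curves could fool me here. Estradiol can weaken BiP3 induction independently of XVE, with silencing and MEcPP intact, and so could cancel a real boost from the kinase. Support is slim and may not extend to reporters, so this plate must test it.

Half the wells go to the original reporter stock, displacing unstressed controls. Each stock receives DEX plus solvent or DEX plus estradiol. I will take log2 of each seedling's integrated signal, calculate the mean estradiol shift per stock, and subtract the original stock's shift from the kinase stock's. A convincingly positive interaction indicates enhancement.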